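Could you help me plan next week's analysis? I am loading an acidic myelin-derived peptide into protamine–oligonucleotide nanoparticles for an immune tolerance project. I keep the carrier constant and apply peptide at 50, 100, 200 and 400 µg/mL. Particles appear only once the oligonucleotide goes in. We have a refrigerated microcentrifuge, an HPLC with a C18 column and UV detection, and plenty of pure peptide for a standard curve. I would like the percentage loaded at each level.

The key change is to put extra protamine into everything you quantify, standards included. At higher concentrations, part of an acidic peptide can be held in the HPLC and released during the following run, most readily when protamine is absent. Pure standards would then under-respond relative to supernatants containing leftover protamine, and more acetonitrile may not fix it. As a matter of arithmetic, losing a tenth from the standards alone makes a true 25% loading read as about 17%.

1. Clear the suspensions at about 21,000 g and 4 °C for two hours, transfer the supernatants, and repeat. Do this before spiking so that you don't disturb binding.
2. Make independent duplicate standards in water at four or more concentrations covering your range.
3. Pipette 10 µL of 1.5 mg/mL protamine into 190 µL of each standard and each supernatant, whatever it already contains. This supplies an extra 75 µg/mL.
4. Look for haze. Your particles need the oligonucleotide, which is encouraging, but cloudy vials are unusable. Should you see any, try acidifying the standards and cleared supernatants first, and validate again.
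5. Elute from C18 with about 3.5–66.5% acetonitrile over 15 minutes in 0.075% TFA, monitoring 215 nm. Proceed only if protamine and peptide give separate peaks.
6. Run the unspiked 400 µg/mL standard, a protamine-only blank, the spiked version, and another such blank. The last should contain almost no peptide.
7. Check that the peptide area is unchanged between 75 µg/mL protamine and the most any vial could contain. Raise the spike if the area grows or step 6 fails. Also add known peptide to a supernatant and confirm that you recover it.
8. Run the samples with standards before and after. Fit against the concentrations before spiking, and report 100 × (1 − supernatant concentration/applied concentration).

Experience with this remedy is narrow and its mechanism is unproven, so let steps 6 and 7 settle the amount for your peptide.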